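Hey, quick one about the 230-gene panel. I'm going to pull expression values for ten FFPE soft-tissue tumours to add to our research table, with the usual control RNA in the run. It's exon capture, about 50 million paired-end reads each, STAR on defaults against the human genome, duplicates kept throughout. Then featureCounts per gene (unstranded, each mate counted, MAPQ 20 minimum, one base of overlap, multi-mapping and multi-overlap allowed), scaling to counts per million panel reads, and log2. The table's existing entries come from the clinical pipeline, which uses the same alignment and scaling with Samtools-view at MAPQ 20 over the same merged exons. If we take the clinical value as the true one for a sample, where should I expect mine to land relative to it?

The thing to check is whether the two counters accept the same reads, since featureCounts can differ quite a lot from Samtools if it counts fragments or discards ambiguous assignments. Your settings remove those differences. Both count each mate, ignore strand, keep duplicates and accept a single base of overlap with the same merged exons. Allowing multi-overlap means that a read touching two genes counts for both, as it would in separate Samtools queries for those genes.

Allowing multi-mappers sounds as though it could inflate your counts, but default STAR gives unique alignments a MAPQ of 255 and multi-mappers 3 or less. The cutoff of 20 therefore removes multi-mappers in both pipelines.

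That leaves edge cases, such as a spliced read whose gap spans an exon without any aligned bases in that gene's exons. Samtools can count it while featureCounts does not, but such reads should be a tiny share of a captured gene's total. Any small proportional difference shared across genes also cancels when you scale to panel reads. For a sense of size, even a 1% discrepancy is only about 0.014 on the log2 scale.

Expect your values to land essentially on the clinical ones, probably within a few hundredths of a log2 unit for reasonably expressed genes, with no meaningful shift up or down. You can add the ten tumours to the table without a correction.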